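A hurried reader might decide that the ion channel TRPM5 has nothing to do with caffeine's effect on stomach cells, since adding its blocker, TPPO, makes the sodium signal larger. Yet the channel does contribute. At a high dose, TPPO raises the signal unaided, possibly by acting on other channels. A blocker can move the very background against which its effect is judged.

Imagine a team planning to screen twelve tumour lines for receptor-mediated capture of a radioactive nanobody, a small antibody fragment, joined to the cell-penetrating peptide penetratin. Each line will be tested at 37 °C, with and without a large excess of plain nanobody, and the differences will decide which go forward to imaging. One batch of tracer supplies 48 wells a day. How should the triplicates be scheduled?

Eight lines a day would fit, but that timetable also relies on a background that stays still. Here the background is tracer held on cells without any receptor. Whereas TPPO pushes its background up and hides a real contribution, a competitor that pushes it down creates a false one. A line with little receptor could be selected for imaging.

Limited evidence shows that plain nanobody can do just this to a penetratin conjugate on nominally receptor-negative cells, probably because the nanobody itself helps the conjugate stick. The displaced signal therefore can't be trusted even as a minimum.

Testing the blocker alone catches TPPO, but this problem appears only with tracer present. The schedule needs receptor-negative cells, both with and without competitor. Backgrounds may differ between lines, so treat the first pass as measuring only "blockable" binding. Then book twelve wells per shortlisted line, six for the line and six for its knockout, which allows four pairs a day. Subtract each knockout's drop from its parent's, and choose on that estimate, allowing that the correction is still unvalidated.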